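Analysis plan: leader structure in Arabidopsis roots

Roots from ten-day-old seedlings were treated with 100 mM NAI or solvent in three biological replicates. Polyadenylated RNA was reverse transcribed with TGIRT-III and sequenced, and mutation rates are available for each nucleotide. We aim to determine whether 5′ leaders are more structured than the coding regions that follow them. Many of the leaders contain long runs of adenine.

Pooled normalization could make these leaders look falsely structured. Although adenine responds strongly in other SHAPE protocols, it can gain the fewest mutations with NAI and TGIRT-III. Evidence for this is limited, so we will check each replicate before normalizing.

We will calculate treated minus control mutation rates and divide adenine's mean increase by that of the other bases. A ratio well below one, including at exposed, unpaired ribosomal RNA positions, will point to the assay. We will call leaders more structured only if the difference persists with adenines excluded.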